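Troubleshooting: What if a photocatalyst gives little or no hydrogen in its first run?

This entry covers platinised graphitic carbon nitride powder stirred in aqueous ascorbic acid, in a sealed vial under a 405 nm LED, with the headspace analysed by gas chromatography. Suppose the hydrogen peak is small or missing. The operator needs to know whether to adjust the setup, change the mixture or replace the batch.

Check the gas measurement first by injecting a hydrogen standard, then confirm that a sealed vial retains a known dose for the length of a run. A leak or detector fault makes any catalyst look dead.

With some molecular dyes, the mixture itself would be the first suspect. A cationic distyrylanthracene iodide salt, for example, dissolves at 0.1 mM in 1 M ascorbic acid and produces hydrogen once added sodium iodide has aggregated it. Carbon nitride is an insoluble solid whose activity involves no such assembly step, so it can go straight into the donor solution and there is no reason to salt it.

Continue with the ordinary checks. Sonicate the powder to disperse it, and stir fast enough to prevent settling. Use fresh ascorbic acid, purge thoroughly with nitrogen, and measure the light at the vial position. Then run a trusted batch under identical conditions. If that also fails, keep working on the rig and reagents. If it performs normally, leave the medium unchanged and replatinise or replace the suspect batch.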